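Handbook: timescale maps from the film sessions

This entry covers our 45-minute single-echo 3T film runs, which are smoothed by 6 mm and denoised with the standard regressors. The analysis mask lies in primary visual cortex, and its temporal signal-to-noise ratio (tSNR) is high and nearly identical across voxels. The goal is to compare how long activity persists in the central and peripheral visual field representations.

Poor signal near the sinuses can lengthen autocorrelation in smoothed fMRI, although reports vary, so plot decay against tSNR when working there. This mask has uniformly strong signal, so proceed without adjustment.

1. Compute autocorrelations to about 100 seconds, to capture the plateau.
2. Fit a·exp(−bt) + c, because individual lags are noisy.
3. Calculate ln[a/(0.1 − c)]/b, flagging c ≥ 0.1 because those curves never reach 0.1.
4. Compare central and peripheral medians within participants, since medians resist stray fits.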